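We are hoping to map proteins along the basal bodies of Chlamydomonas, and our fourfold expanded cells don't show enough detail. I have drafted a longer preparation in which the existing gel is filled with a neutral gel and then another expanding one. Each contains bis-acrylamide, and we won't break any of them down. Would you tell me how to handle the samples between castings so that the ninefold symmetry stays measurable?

Deactivate each gel before casting another inside it. Bis leaves tethered vinyl groups that cannot be washed away and can stitch successive networks together, potentially skewing your basal bodies. Before both later castings, consume them with 0.2% ammonium persulfate plus 0.2% TEMED in water without monomer, rocking gently at 37 °C for 2.5 hours. Rinse in water for 30 minutes at 37 °C, then 30 at room temperature. The benefit is not well quantified, so include an untreated sample and check expansion, roundness and fluorescence.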